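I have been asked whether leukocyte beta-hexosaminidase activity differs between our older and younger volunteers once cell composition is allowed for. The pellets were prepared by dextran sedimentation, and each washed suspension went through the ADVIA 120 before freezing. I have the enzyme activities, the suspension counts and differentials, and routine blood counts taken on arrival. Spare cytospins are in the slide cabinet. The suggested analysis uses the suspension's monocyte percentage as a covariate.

Those percentages come from peroxidase staining of cells that have already been settled and washed. Even gentle isolation makes neutrophils release myeloperoxidase, so some stain weakly and are scored as monocytes. My covariate would partly measure handling. That matters because monocytes carry roughly two to five times the lysosomal activity of lymphocytes.

I will discard the suspension differentials, flagged or not, and stain and count the cytospins. I can keep the totals from the baso channel, which reads nuclear features. Activity will be expressed per leukocyte, since residual red cells supply most of the protein, and my model will use the cytospin fractions.

Counting 400 cells fixes a 6% fraction only to about ±2.3 percentage points, so future samples should have flow cytometry with lineage markers. The arrival differentials could substitute only if they agree adequately with the slides.

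The evidence for this shift comes from one laboratory, so I will compare our blood and suspension plots for leftward neutrophil drift. I must also report that isolation probably removed some lysosomal enzyme.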